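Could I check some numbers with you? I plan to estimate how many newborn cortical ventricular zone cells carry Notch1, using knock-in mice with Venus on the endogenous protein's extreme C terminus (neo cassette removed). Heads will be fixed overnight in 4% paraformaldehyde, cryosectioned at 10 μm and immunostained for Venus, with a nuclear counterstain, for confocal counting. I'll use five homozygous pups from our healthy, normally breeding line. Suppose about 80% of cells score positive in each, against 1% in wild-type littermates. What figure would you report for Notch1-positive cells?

Let's ask what counting by a fluorescent tag assumes. It is most straightforward for proteins that stay intact, tolerate the fusion and are expressed at normal levels. Notch1 is cleaved, so where does Venus go? At the C terminus it stays with the membrane-spanning subunit and then the released intracellular domain. We therefore see both resting and activated Notch1, which suits a count of cells carrying it.

Could the fusion distort that count? It sits near the PEST degradation region and might alter turnover somewhat. But expression comes from the endogenous locus with neo removed, and Notch1 is essential and dose-sensitive. Healthy, fertile homozygotes have only the tagged receptor, so serious dysfunction is unlikely. A subtle change would mainly affect brightness, and widespread expression is what we expect in ventricular zone progenitors anyway.

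Background is our other concern, but wild-type littermates put it at 1%. Correcting gives (80 − 1)/(100 − 1), or 79.8%, a negligible change.

We would report that about 80% of newborn cortical ventricular zone cells are Notch1-positive, as detected by Venus immunostaining in five pups, with the 1% background alongside. That figure describes the presence of the protein and does not measure active signalling.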